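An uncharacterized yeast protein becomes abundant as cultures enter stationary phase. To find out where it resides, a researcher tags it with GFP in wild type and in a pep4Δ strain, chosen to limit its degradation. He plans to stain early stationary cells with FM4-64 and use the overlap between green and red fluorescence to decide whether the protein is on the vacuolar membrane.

Question 1. How long should he chase wild type?

He should allow about 3 hours. Transport slows at this stage, so after the log-phase half hour, overlap could reflect endosomes.

Question 2. Will that also suit pep4Δ?

Often it will not. Like atg15Δ, this mutant is slower again, and undelivered dye could make a vacuolar protein appear mislocalized.

Question 3. What should he do before measuring overlap?

He should find each strain's shortest adequate chase by checking rims against transmitted light at 3, 4 and 5 hours. Evidence for the timing is thin, and persistently incomplete labelling calls for an independent vacuole reference.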